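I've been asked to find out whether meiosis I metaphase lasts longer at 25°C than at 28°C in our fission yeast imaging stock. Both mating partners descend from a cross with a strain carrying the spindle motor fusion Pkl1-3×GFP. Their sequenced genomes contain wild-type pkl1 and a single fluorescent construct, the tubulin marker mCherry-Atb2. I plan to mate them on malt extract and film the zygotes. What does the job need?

A hasty result would report the whole lifetime of the spindle as metaphase, mixing in any effect of temperature on assembly or anaphase. I need to isolate the stretch in which spindle length holds roughly steady.

The pedigree gives me a moment's pause. Fission yeast carrying Pkl1-3×GFP have a longer meiosis I metaphase and a shorter metaphase spindle, while their growth, spore counts and mitotic spindle dynamics look fine. With that fusion in my zygotes, I would have to compare them with untagged cells, phase by phase on this medium, before trusting any timing.

But neither partner inherited it. Both have wild-type pkl1, and no motor carries a tag. The tubulin marker is part of the stock I've been asked about and is the same at both temperatures. The ordinary procedure therefore answers the question.

1. I'll mate the same two stocks on one batch of malt extract, so that temperature is the only planned difference.
2. I'll let the stage and sample settle at 25°C or 28°C before recording.
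3. I'll film about 20 zygotes at each temperature, spread over several days, taking a stack every minute for 180–240 minutes with identical illumination.
4. I'll measure the first meiotic spindle from pole to pole in each frame and plot length against time.
5. I'll mark where assembly levels off and where sustained anaphase elongation starts, using one rule for all traces with the temperatures hidden.
6. I'll subtract the first time from the second to get each cell's metaphase duration, then report the difference between temperatures with a confidence interval.

There is no motor tag here to validate, so I'm booking the microscope and setting up the cross as planned.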